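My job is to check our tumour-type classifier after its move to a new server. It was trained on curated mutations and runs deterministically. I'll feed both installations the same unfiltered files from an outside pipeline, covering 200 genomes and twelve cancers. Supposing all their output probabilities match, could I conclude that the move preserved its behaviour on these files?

A model raised on clean inputs is getting dirty ones, which gives me pause. A recurring error can skew many predictions together, probably because it always pulls one way. In these classifiers, a single context-specific false substitution can cause about four-fifths of the accuracy lost without filtering. If I were explaining wrong diagnoses, I would look for that first.

But I am comparing two installations with each other. Any artefact reaches both identically, and a faithful copy must reproduce even the wrong answers. Matching probabilities would support my conclusion whatever the accuracy. I'll use the files as they are, compare the outputs and sign off if they agree.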